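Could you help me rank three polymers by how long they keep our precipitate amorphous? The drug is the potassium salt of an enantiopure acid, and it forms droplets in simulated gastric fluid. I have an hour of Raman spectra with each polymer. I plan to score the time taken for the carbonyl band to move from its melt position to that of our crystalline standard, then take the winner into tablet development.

Establish when crystals first appear before you rank anything. Your score detects conversion to your standard, but another polymorph could keep both the melt's band position and the droplet outline. A polymer that favors that polymorph could wrongly win.

1. Rerun each polymer and a polymer-free control in replicate, logging pH to recognize redissolution. Examine suspended droplets and sediment separately, while wet, every few minutes.

2. Test every sample for order by second harmonic generation, rotating the polarization. Verify a narrow peak at half the laser wavelength, and overlay a Raman image to exclude residual salt. Polarized microscopy is an alternative.

3. Check the full spectrum against the melt, including 2850–3100 cm⁻¹, for shifts and shoulders.

4. Score the last time at which all locations both match the melt and show no order in the precipitate. Rank the polymers on that time.

5. Check suspect solids by powder diffraction, allowing for changes on drying.

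How often a band hides crystallization is unknown, so compare the two scores for your drug.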